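When you use TEV protease inside cells, overnight co-expression does not guarantee complete cleavage. In cultured human cells, a canonical site (ENLYFQ/G) just before the acceptor of a FRET reporter is cut only partly, even at a high protease dose. Expect more than half of the FRET to remain, with wide variation between cells, and expect to lose acceptor relative to donor.

TEV cleavage leaves the P1′ residue as the new N-terminus, which can affect stability, so it is tempting to replace glycine with methionine. However, assuming that in vitro P1′ tolerance carries over to cells is unsafe. In this setting, methionine nearly abolishes cleavage.

Instead, keep glycine and add FLAG after the site. This gives nearly complete cleavage with much less protease plasmid and preserves the released acceptor. A workable procedure follows.

1. Place FLAG directly after the P1′ glycine, remembering that it stays on the released fragment.
2. Use human codon-optimized, C-terminally truncated TEV protease carrying S219V, T17S, N68D and I77V.
3. Transfect about 500,000 cells in a 12-well plate with 100 ng each of reporter and protease plasmid. Include a reporter-only control.
4. Incubate overnight at 37°C in 5% CO2, then replate on collagen-coated glass two hours before imaging.
5. Use calibrated three-cube imaging to measure FRET efficiency and donor-to-acceptor ratio per cell. Look for FRET near zero, little scatter and a ratio near one.

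Why FLAG helps is unknown. Its charge may improve access to the site, or the neighboring residues may affect protease recognition or linker conformation. Using FLAG itself works in these reporters whichever explanation is right, whereas another charged spacer might not.

If your system differs or cleavage is poor, compare 0, 100 and 850 ng of protease plasmid by FRET or by blotting for uncut protein. If much stays uncut at the high dose, try changing the flanking sequence or moving the site.

These behaviors hold for Cerulean–Venus reporters in HeLa cells, with cleavage read by fluorescence. Rapamycin-induced split TEV protease also cuts the FLAG design nearly completely, given enough protease and about three hours. Other spacers, other P1′ residues and methionine combined with FLAG are untested. For other proteins or cell types, treat the design as a starting point and assume neither complete cleavage nor failure.

By default, keep glycine at P1′, put FLAG directly after it, and measure cleavage against a no-protease control.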